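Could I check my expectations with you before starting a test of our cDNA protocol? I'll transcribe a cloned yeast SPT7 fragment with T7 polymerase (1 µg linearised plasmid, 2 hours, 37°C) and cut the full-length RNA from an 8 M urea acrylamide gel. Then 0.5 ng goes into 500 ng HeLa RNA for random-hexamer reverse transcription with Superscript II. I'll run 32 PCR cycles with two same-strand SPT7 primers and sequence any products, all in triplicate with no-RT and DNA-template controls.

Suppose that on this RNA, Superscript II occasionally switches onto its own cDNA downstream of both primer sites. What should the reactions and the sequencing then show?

Two primers matching the same strand can't amplify an ordinary template exponentially, because neither can prime on the other's product. If Superscript turns round and copies its own cDNA, though, it makes one strand containing both antisense and sense sequence. I'm taking downstream to mean that the enzyme has copied both primer sites before it turns, with your primers pointing towards the turn. Copying back through those sites then adds them in inverted orientation, and the primers now face each other.

Would an occasional switch be enough? Half a nanogram of a fragment several hundred bases long is roughly a billion molecules, so even a rare event supplies many templates. They will tend to fold into hairpins, which lowers the yield, but 32 cycles gives you a fair margin.

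I also wonder whether the inversion could already be in the RNA, since T7 polymerase can extend a transcript back along itself. Those products are longer, however, and cutting the full-length band from a denaturing gel should remove the extensions long enough to carry inverted primer sites. Your DNA-template control covers the other route, because it gives the PCR ordinary SPT7 sequence to rearrange if it can.

So I'd expect products in the reactions with reverse transcriptase, and no specific product in the no-RT or DNA-template controls. There may be several bands, differing somewhat between triplicates, as switch positions vary and either primer can serve at either end. Clone them before sequencing if they're mixed.

The reads should follow SPT7 in one orientation, reach a junction, and continue as the reverse complement of SPT7. Junctions will often lie at short complementary stretches and should generally lack canonical splice signals. That pattern would show your protocol making sense-antisense fusions from an ordinary RNA.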